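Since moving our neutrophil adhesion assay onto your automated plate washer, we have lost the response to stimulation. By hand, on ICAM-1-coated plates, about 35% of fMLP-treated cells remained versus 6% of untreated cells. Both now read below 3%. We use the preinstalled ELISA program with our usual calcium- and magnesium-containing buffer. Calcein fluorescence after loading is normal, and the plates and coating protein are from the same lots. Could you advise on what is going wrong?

The most likely cause is that the ELISA program is stripping off your adherent neutrophils. It uses fast dispensing and nearly complete aspiration, which bound antibodies tolerate but cells do not. Your untreated signal has also fallen, which fits excessive washing, and normal calcein loading with unchanged reagents points the same way.

Please make a separate program with the lowest dispense speed, directing the flow at the well wall if your model allows. Use slow aspiration near the edge, and raise the tips to leave about 50 to 100 µL in each well of a 96-well plate. Turn off shaking, bottom washing, crosswise aspiration and the final emptying step. Start with two cycles of 150 to 200 µL, using buffer at the same temperature as your hand washes. Prime thoroughly first, because residual Tween or cleaning solution can lyse cells and release their calcein. That is the other cause worth considering, particularly if the washer is also used for ELISAs.

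To tell these apart, prepare stimulated and untreated wells from one cell preparation. Wash one set by hand with fresh buffer, one by hand with buffer collected from the manifold, and one with the gentle program, using separate plates if needed. Read fluorescence before washing and after each cycle, keeping volumes equal, and inspect the wells under a microscope. Bare patches beneath the tips indicate shear. If the manifold buffer spoils even the hand wash, flush the lines and use a dedicated detergent-free bottle. If the fresh-buffer control also fails, check the cells and try a new fMLP aliquot.

Choose the cycle number that comes closest to your original 35% and 6%, adding a cycle if background stays high. If even the gentlest settings remove stimulated cells, use the washer only for dispensing and remove the liquid by hand, or return to manual washing. Send us your model and program settings so that we can check whether a cell-washing manifold is available.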